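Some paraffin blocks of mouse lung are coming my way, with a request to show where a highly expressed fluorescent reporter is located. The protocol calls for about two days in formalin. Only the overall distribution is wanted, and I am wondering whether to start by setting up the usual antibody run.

I should look before staining the lot. A strong reporter can keep glowing through this processing, so an overnight incubation might merely brighten the same pattern. Since some labs see it survive and others lose it, I will first confirm that a known positive matches its immunostained neighbour. My routine will then be to dewax, rehydrate, mount with DAPI and image alongside reporter-negative lung at the same exposure. Darkness would not prove a lack of expression, so I will save an adjacent section for antibodies whenever the signal is weak, absent or unconvincing.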